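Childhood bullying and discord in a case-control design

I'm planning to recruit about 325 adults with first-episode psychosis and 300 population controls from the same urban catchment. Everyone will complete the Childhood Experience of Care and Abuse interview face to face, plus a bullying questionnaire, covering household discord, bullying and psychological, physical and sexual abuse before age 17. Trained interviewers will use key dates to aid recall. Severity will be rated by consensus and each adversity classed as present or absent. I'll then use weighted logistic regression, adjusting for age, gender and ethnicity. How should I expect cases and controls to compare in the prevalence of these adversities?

Let's follow a participant through the interview. She has recently been psychotic, may be tired or suspicious, and is asked to revisit painful years with a stranger. Could her present state rewrite her childhood? She might reinterpret some events, but we anchor her to dates, ask for concrete incidents and rate severity ourselves. She may also withhold things, as may a control. For unreliable accounts to create the association, they would need to be common and mostly in one direction. If 20% of controls and 35% of cases report an adversity, nearly a fifth of truly unexposed cases would have to report it falsely. That is unlikely, although modest inflation is possible, and excluding interviews flagged as doubtful should change little.

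Our controls also choose whether to attend, and volunteers may have had easier childhoods. Weighting reduces that bias, and what remains is more likely to shift the estimates than erase them.

We should therefore expect these adversities to be more prevalent in cases, with adjusted odds ratios of roughly 1.5–3.5 and more cases reporting multiple or severe exposures. Discord and bullying will be common in both groups, while rarer exposures such as sexual abuse will have wider intervals that may include 1.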